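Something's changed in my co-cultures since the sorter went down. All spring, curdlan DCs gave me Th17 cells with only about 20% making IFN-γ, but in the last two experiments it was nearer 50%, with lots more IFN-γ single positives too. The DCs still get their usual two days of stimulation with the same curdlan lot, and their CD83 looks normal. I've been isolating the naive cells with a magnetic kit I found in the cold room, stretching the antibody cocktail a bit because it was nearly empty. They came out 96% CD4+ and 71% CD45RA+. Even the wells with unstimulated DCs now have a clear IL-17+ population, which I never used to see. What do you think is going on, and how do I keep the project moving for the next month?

Your naive preparation is almost certainly contaminated with memory cells. At 71% CD45RA+, roughly a quarter or more of the cells could be memory, including Th1, Th17 and double producers that expand quickly. IL-17 with unstimulated DCs is the giveaway, since naive cells shouldn't make much there, and the unchanged curdlan and CD83 argue against a DC problem.

Stretching the cocktail probably left too little antibody to deplete the memory cells. Check the label and expiry too, because a total CD4 kit could give much the same numbers. To confirm, stain leftover or freshly isolated cells for CD4, CD45RA, CD45RO and CCR7, and look for a distinct CD45RO+ population.

For the next month, buy a fresh naive CD4 negative selection kit and use it at full strength, with an accurate cell count and without overloading the column or magnet. If reagent is short, process fewer cells. Check every preparation before plating, aiming for at least 95% CD45RA+ CCR7+ and under 1 to 2% CD45RO+. If it falls short, repeat the magnetic step or add a CD45RO bead depletion, which would also rescue a total CD4 kit. If your sort excluded CD25+ cells, choose a kit that removes those too.

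In the first run, compare the clean cells with total CD4s from the same donor, each with unstimulated and curdlan DCs. Include frozen sorted cells from spring if you have any. The background IL-17 should disappear and the double producers should drop towards 20%, allowing for donor variation. If they don't, check for a changed serum or medium lot.

Should beads not get you clean enough, book one session on another facility's sorter with pre-enriched cells and freeze enough aliquots for the month. Keep the last two experiments out of your naive dataset, though their DC-only measurements remain usable. When your sorter returns, run sorted and bead-isolated cells side by side before pooling results across the two methods.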